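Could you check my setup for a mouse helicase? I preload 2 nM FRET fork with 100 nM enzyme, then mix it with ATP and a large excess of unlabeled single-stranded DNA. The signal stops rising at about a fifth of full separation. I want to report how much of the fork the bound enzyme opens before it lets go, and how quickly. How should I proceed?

Keep your protocol. When a helicase can bind repeatedly, a low plateau calls for trying ATP preincubation, since loading onto DNA first can understate its activity. Your unlabeled DNA, however, captures released enzyme. This is a single-turnover measurement, and your question requires preloading.

Confirm that binding is saturated and that trap added before the enzyme meets the fork blocks unwinding. Then fit F(t) = A[1 − exp(−kt)], allowing for a lag or second phase if needed. Report A as the single-turnover yield on this fork and k as its apparent rate constant.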